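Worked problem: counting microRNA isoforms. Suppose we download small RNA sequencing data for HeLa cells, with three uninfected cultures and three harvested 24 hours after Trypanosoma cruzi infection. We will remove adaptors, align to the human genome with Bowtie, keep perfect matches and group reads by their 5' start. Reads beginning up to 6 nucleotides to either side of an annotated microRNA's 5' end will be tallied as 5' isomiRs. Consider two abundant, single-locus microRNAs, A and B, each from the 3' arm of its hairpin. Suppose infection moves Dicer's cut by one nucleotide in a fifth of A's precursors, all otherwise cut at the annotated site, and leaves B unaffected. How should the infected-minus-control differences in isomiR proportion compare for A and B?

I first need to know which enzyme makes the end being counted. For a microRNA from the 3' arm, Dicer creates the 5' end, so moving its cut by one nucleotide moves the read start by one. That read still matches the genome perfectly and falls well inside the six-nucleotide window. With a single locus, its origin is unambiguous.

Could degradation fragments or other RNAs imitate this? They would have to match A's hairpin exactly, start at the shifted position and become a substantial share of an abundant microRNA specifically after infection. That is unlikely. General degradation would also tend to spread starts over several positions and affect B too.

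Next I ask what else differs between the libraries. Infected cultures contain parasite RNA, which takes up sequencing depth. However, I am dividing shifted reads by all reads for the same microRNA in the same library, so that dilution cancels, and abundant microRNAs should retain ample counts.

What does not cancel completely is the relationship between precursors cut and reads recovered. The two isoforms may differ in Argonaute loading, stability or ligation efficiency, and some A made before infection will remain at 24 hours. That older pool could plausibly halve the observed change. These effects alter its size, but erasing it would require almost no new A or almost complete loss of the shifted form, and nothing here suggests either.

I therefore expect a clearly positive infected-minus-control difference for A, concentrated at the one-nucleotide offset, and a difference near zero for B. A's increase would be about 20 percentage points with full turnover and equal recovery of both forms, and will probably be somewhat smaller at 24 hours.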